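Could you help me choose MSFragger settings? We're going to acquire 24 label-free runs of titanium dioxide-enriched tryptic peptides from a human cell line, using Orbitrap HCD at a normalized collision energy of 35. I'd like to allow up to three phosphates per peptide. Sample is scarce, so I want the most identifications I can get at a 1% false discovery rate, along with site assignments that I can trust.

The detail that matters most is your collision energy. At 35, much of the phosphate leaves the peptide, and you get the most spectrum matches by searching it only as a labile mass offset. Keeping it as a variable modification too, in a hybrid search, sounds safer. Yet for label-free runs, the fully labile search should give about 15% more matches than hybrid and about 30% more than variable modifications alone. The gain in unique peptides can be much smaller.

1. Delete phosphate from the variable modifications and enable labile mode. This is the decisive change.
2. Enter offsets of 0, 79.96633, 159.93266 and 239.89899 Da, restricted to S, T and Y.
3. Enable delta mass localization and set the fragment remainder to −18.01056 Da, which is phosphate added minus phosphoric acid lost. Leave diagnostic and peptide remainder ions empty.
4. Keep neutral loss removal on, because losing water gives the same mass shift as the remainder.
5. Report mass shifts as variable modifications, validate with Percolator and filter to 1% FDR.
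6. Localize afterwards, since summed offsets cannot position multiple phosphates. You can use PTMProphet in lability mode, without the phosphoric acid neutral loss.
7. Take a few runs and search them with the three phosphates split between variable modifications and offsets as 3:0, 2:1, 1:2 and 0:3. For each split, count matches, peptides and confidently localized sites. Tally singly and multiply phosphorylated peptides separately, as it is still unknown whether the latter do as well here as under hybrid searching.

If 0:3 comes first without costing you sites, use it for all 24 runs. Otherwise take the best hybrid, or the conventional 3:0 search if that leads. If you have no time for the comparison, go straight to 0:3 and localize the results.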